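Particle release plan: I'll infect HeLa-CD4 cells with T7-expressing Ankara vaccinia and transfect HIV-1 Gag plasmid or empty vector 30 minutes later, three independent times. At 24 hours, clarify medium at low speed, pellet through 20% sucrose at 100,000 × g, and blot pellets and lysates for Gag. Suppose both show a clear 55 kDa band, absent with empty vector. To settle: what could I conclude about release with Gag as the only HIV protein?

Let's start with what the empty vector gives us. Both dishes receive vaccinia and transfection reagent, so the 55 kDa band is attributable to the Gag plasmid. Its size also fits, since without HIV protease we expect uncleaved precursor.

What doesn't cancel is leakage. Vaccinia damages cells in both dishes, but only one has Gag to spill, and aggregates or unenveloped assemblies could cross 20% sucrose. So how much would we need? For our conclusion to fail, leakage would have to supply essentially the whole pellet band. We remove cells and large debris during clarification, and soluble Gag largely stays above the cushion. Meanwhile, myristoylated Gag targets the plasma membrane and recruits the host budding machinery efficiently in HeLa cells. Some leaked material is plausible at 24 hours, but budded particles should dominate a clear band.

We also have vaccinia proteins present throughout. Could its virions be carrying Gag out? The Ankara strain matures poorly in HeLa cells, and Gag needs no poxvirus function to bud, so that is an unlikely main route.

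We can therefore conclude that Gag, as the only HIV protein, is sufficient for release of pelletable material in this system, most likely immature, enveloped virus-like particles. Env, Vpu and protease are not required, though we haven't tested whether they change the efficiency. The blot itself doesn't demonstrate an envelope. To make that explicit claim, we would show that pellet Gag resists added protease unless detergent is present.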